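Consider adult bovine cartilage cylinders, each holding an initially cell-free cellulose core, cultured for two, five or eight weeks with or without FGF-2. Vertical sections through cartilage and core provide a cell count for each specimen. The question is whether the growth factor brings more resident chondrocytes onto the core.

A chondrocyte must escape its matrix before reaching the core. Roughly, then, count = cells freed × fraction settling × subsequent multiplication. Attraction raises the second term, while surface erosion apparently raises the first. A protective attractant can therefore lower the product.

Comparing attraction thus requires similar release. Grade each counted section's articular surface from 0 (smooth) to 3 (entirely lost), and compare specimens at matching grades and times, alongside unadjusted counts. Without overlapping grades, the terms remain inseparable. Matching is unvalidated and published findings conflict, so test the erosion relationship in several animals yourself.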